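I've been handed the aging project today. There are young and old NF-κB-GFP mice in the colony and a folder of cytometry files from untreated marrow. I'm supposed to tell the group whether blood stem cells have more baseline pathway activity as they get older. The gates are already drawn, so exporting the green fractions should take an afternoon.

But would a smaller fraction mean less activity? I might miss dim chronic signaling, and strongly activated old cells might differentiate beyond my gate. The fraction could shrink while activity grows.

I'll base my answer on fresh-cell measurements: phospho-p65 in pooled stem and progenitor cells, and Il6 mRNA, IL-6R and TLR4 in stem cells. GFP can wait until I've checked induction with LPS plus Pam3CSK4 and compared replating of positive and negative stem cells at both ages. I'll report a decline only if the endogenous measurements fall too.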